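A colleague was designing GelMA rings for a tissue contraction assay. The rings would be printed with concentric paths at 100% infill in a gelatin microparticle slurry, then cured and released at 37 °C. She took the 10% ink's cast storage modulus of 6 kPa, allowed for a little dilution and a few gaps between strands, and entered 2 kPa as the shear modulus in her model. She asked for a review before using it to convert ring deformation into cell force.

The modulus needs revising first. Concentric paths do not keep slurry out of the ink. Particles probably become embedded and then melt, so a fully filled ring can be porous throughout. A threefold allowance falls well short of the resulting loss, which can exceed an order of magnitude.

She should start with 6 kPa divided by 15–20, or roughly 0.3–0.4 kPa, and explore lower values too. In a linear elastic model, inferred force scales with modulus, so her input could inflate forces about sixfold.

That factor is only a rough guide drawn from thin slabs of one formulation. She should print flat coupons with the rings' path spacing in about three separate runs, recording pressure. After release, she should measure their G′ beside same-ink castings under identical conditions at 37 °C and use the printed value. Swelling about twice that of the castings would fit severe softening, but cannot replace rheology. She should also retest cell-laden coupons on assay days, because vigorous growth can soften the material within a week.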